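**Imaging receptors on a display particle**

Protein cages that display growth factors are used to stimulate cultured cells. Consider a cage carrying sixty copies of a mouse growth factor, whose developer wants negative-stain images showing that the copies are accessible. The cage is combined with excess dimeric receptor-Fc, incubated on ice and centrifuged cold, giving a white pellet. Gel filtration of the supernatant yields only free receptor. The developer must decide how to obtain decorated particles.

A report of irreversible crosslinking would be premature, and could send usable complex into the waste. Human BAFF 60-mer with excess atacicept (TACI-Fc) precipitates almost entirely on ice, yet dissolves at room temperature into intact, coated particles. Loading the cold supernatant therefore misses the product.

Other pairs may behave differently, so first warm a little of the suspended precipitate and chill it again. If it clears and then clouds, proceed as follows.

1. Keep the cold pellet and redissolve it in binding buffer at room temperature.
2. Perform any clarifying spin at that temperature.
3. Run size-exclusion chromatography with the column, buffer and collector all at room temperature, taking the peak ahead of free receptor.
4. Keep fractions off ice, dilute to about 20 µg/ml and stain with 2% uranyl formate.

Verify both components by SDS-PAGE. Single particles and aggregates can both elute near the void, so compare micrographs with undecorated cages. Dilution, more receptor or a monovalent binder become the next options only if warming fails.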